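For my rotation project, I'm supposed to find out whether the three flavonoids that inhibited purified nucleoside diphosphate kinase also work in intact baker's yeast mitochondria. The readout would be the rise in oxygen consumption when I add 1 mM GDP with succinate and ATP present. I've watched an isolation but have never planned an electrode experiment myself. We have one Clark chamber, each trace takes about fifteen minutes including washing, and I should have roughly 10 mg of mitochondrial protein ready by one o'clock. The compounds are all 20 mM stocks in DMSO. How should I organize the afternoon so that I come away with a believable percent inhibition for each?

I'd test all three at one concentration, in triplicate against DMSO controls, and finish every trace with ADP to check specificity. That takes about sixteen traces, or four hours. Use 50 µM (2.5 µL of stock per mL, giving 0.25% DMSO), unless your enzyme IC50 values call for more.

Before one o'clock, calibrate with air-saturated buffer and dithionite at 25 to 30 °C, then rinse thoroughly. Use your lab's buffer, or 0.6 M mannitol, 20 mM HEPES, 10 mM potassium phosphate and 2 mM magnesium chloride at pH 7. Leave out BSA, which binds flavonoids. Check each compound in buffer alone for precipitation or oxygen consumption.

Keep the mitochondria concentrated on ice. Start at 0.25 mg/mL, which uses 8 mg overall in a 2 mL chamber, and reduce it if oxygen runs short.

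Run an untreated GDP trace first and report it separately. A fresh prep's first rise can be several times the later ones, so counting it as a control would make an inert compound look inhibitory, even with shuffling. Repeat DMSO traces until two consecutive rises agree, confirming on these that ADP gives at least 1.5 times baseline. Then run three blocks of four traces, each containing DMSO and the three compounds in shuffled order, and finish with DMSO to check that the response held.

For each trace, add mitochondria and compound, then 2 mM ATP followed by 5 mM succinate. Allow three minutes, taking the last as baseline, add 1 mM GDP for two minutes, then add 1 mM ADP for one or two. Wash with 70% ethanol, if the chamber tolerates it, and then water, because flavonoids stick.

Using fixed time windows, subtract the baseline rate from the GDP rate. Percent inhibition is 100 × (1 − rise with compound / rise with that block's DMSO). Report the three values and their mean. The settled rise may be only a quarter of baseline, so add replicates if the controls scatter.

If the GDP rise shrinks while the baseline and ADP rates hold, the kinase is the likely target. A lower ADP rate suggests inhibition of respiration or phosphorylation, and a higher baseline suggests uncoupling, so retry either at 10 µM. No effect could simply mean the kinase is in excess. Repeat on two more preparations before quoting final numbers.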